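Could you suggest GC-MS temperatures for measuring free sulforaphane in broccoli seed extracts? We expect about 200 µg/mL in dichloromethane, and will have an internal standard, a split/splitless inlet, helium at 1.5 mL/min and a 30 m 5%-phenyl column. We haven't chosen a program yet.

Start by asking where your fragile molecule stays hot longest. Analytical handling can manufacture forms that then seem native to the sample. Membrane proteins warmed in harsh detergent, for instance, can aggregate into a gel band that passes for a sugar-bearing form.

Your longest exposure is in the column, where an ordinary ramp can turn sulforaphane into 3-butenyl isothiocyanate, lowering its signal and mimicking a natural constituent.

To prevent that, start at 60 °C, climb at 10 °C/min to 150 °C, and hold until sulforaphane elutes, allowing at least 14 minutes. Then clean at 280 °C. Brief heat is tolerated, so use a 225 °C inlet with a 20:1 split and a 290 °C transfer line. Finally, trace m/z 113 throughout a pure standard's run. Column breakdown makes a broad hump just before sulforaphane, which inspecting the product's early peak would miss.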